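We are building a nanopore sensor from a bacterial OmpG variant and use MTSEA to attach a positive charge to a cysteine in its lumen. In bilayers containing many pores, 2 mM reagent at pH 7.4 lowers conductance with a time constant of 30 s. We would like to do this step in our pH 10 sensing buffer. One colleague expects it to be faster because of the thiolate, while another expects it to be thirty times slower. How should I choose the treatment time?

Either prediction could be far off, because both assume a simple bimolecular reaction. At millimolar concentrations, modification inside a pore can approach a maximum rate, apparently set by a slow movement that uncovers the cysteine. Losing active reagent then costs less time than expected, while a more reactive thiolate gains little. The evidence is sparse and may not carry over to OmpG, so establish the concentration dependence first.

1. Test 2 and 0.1 mM total MTSEA in each buffer. Changing concentration at constant pH is what reveals saturation. Prepare solutions immediately before use and renew them often, since hydrolysis is rapid at alkaline pH.
2. Alternate treatment with reagent-free intervals to correct for drift, and measure conductance after washing to exclude reversible block. Add free cysteine to the opposite chamber to capture reagent that crosses.
3. Check the pH after adding MTSEA. Multiply total concentration by 1/(1 + 10^(pH − 8.5)) to obtain the charged concentration, and subtract that from the total for the neutral concentration.
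4. For each form, graph the time constant against 1/C without forcing the line through zero. In τ ≈ τmin × (1 + K/C), the intercept is τmin, and slope divided by intercept gives K, the concentration for half the maximal rate.
5. Choose the form for which all conditions share a rising line. Confirm that they fall in the predicted order, because the weakest solution can control the regression.
6. Read off τ for your intended buffer and treat for four to five time constants, continuing if conductance is still falling.

For the first trial only, assuming charged reagent and K around 0.2 mM predicts roughly fourfold slowing at pH 10.0. That suggests eight to ten minutes of cumulative exposure to fresh 2 mM reagent.

If the intercept proves negligible, use τ = 1/(kC). If neither form fits, look into hydrolysis, cysteine ionization and OmpG's pH-dependent gating before fixing the treatment time.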